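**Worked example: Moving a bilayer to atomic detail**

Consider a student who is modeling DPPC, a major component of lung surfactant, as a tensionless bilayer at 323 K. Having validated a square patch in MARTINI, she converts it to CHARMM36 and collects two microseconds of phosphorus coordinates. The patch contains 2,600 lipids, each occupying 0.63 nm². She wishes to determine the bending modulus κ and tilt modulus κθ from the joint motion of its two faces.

Most people would simply analyze the existing trajectory, and here they would be right.

Reusing a coarse-grained box fails when it leaves fewer than four distinct wavevector magnitudes below 0.9qd, where qd marks the loss of coupling between leaflets. Patches of several hundred lipids are vulnerable because conversion to CHARMM36 reduces qd from approximately 1.1 to 0.82 nm⁻¹.

This patch, however, holds 2,600 lipids, comfortably above the 1,800 or so advised for precise work. Its side is L = √(2,600 × 0.63/2) = 28.6 nm. The allowed values, q = (2π/L)√(i² + j²) with integer indices, include seven nonzero magnitudes below 0.74 nm⁻¹. No resizing is needed.

The student therefore transforms the two phosphorus surfaces into Fourier amplitudes h₊ and h₋ and performs the standard three-parameter fit for κ, κθ and qd:

L²q⁴Re⟨h₊h₋*⟩/kT = (1/κ + q²/κθ)[1 − (q/qd)⁴].

She updates the window from the resulting qd, obtains uncertainties by comparing equal-length wavevectors and varying the range, and reports the moduli.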